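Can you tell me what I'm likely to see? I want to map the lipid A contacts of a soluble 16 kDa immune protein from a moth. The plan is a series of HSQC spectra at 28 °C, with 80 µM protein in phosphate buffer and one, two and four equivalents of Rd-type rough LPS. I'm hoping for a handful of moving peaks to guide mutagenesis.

Those equivalents describe what goes into the tube, and with a sparingly soluble ligand that can be far more than the protein gets to sample. Occupancy then stays low, and peaks barely move even at a perfectly good site.

I suspect your rough LPS could therefore give a blank map, leaving you with no residues to mutate and unwarranted doubts about the protein. This can happen with E. coli LPS transport proteins, even in detergent, though I can't promise that a moth protein will follow suit.

I'd begin with smooth LPS. You keep the lipid A and gain an O-antigen that helps it spread through water. Record an LPS-free reference, add about 0.1 mg/mL in the same detergent-free buffer, and calculate intensity ratios at every dose.

If the ratios stay steady, work up to about 0.8 mg/mL, where the transport proteins show modest but mappable shifts with no plateau. Choose mutations among residues that exceed twice the standard deviation of your shifts and sit together on the structure.

Alternatively, much of the spectrum may fade, as happens with galectin-3 at 0.2 mg/mL and α-synuclein at 0.5 mg/mL, probably through binding to large micelles. Lower doses may not recover shifts. In that event, report binding, but don't choose mutations from the vanished peaks.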